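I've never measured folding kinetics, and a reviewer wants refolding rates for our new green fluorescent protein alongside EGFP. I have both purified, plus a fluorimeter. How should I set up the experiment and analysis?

Unfold both proteins, dilute them into native buffer and follow fluorescence recovery under identical conditions.

1. Prepare 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM DTT, with and without 6 M guanidine hydrochloride.
2. Heat each protein at about 10 µM in the guanidine buffer for five minutes at 95 °C. Cool, and check that fluorescence has gone.
3. Hold the cuvette at 25 °C. Use 488 nm excitation and 510 nm emission for EGFP, and your protein's own peaks, with narrow excitation slits to limit bleaching.
4. Start recording on stirred buffer, add protein at 1:100 and note the mixing delay. Read every second or two at first, then every 30 seconds until level, which can take three hours or more.
5. Run three independent unfoldings each, plus blanks and native controls with matching final protein and guanidine concentrations.
6. Subtract the blank, divide by the native signal and fit exponentials with a free plateau. Start with one, adding a second or third if the residuals show a pattern.

A small, very slow phase (around 0.02 min⁻¹) may be immature protein forming its chromophore. If you see one, measure each protein's maturation rate by unfolding with 5 mM dithionite to reduce the chromophore, then diluting into aerated buffer without dithionite. If the rates match, report that phase separately as probable maturation and exclude it from the folding amplitudes and yield.

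Report rate constants, amplitudes, half-times and percentage recovery with standard deviations. Repeat at fivefold lower concentration, since better recovery there suggests aggregation. If heating gives poor recovery, try acid unfolding at pH 2 for both.

Tell the reviewer that the folding rates describe protein with the chromophore already formed.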